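How much can a negative result exclude? In photoelectron spectroscopy, a light pulse reveals excited molecules by removing an electron. One state in a sequence may never register, possibly because removing its electron costs more energy than the pulse provides. The sequence then seems to finish sooner than it does.

On a western blot, antibodies made against an unmodified piece of a protein may fail on molecules carrying a nearby fatty acid, perhaps because it obstructs binding. An abundant protein then seems scarce. Both methods impose an entry requirement that part of their intended target fails to meet.

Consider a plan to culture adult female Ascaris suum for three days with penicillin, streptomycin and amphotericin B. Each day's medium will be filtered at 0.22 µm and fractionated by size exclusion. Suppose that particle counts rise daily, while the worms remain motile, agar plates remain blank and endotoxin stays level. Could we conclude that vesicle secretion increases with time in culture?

The tests used to dismiss bacterial growth have entry requirements too, so they exclude only organisms that form colonies on routine agar or carry lipopolysaccharide. Mycoplasma corresponds to the unregistered state and the modified protein. It can come through washing and all three drugs, pass the filter and elute with vesicles. Its multiplication could therefore raise the count while both checks stayed reassuring, and be misread as increased secretion.

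Since its contribution is unmeasured and cannot simply be subtracted, it must be prevented. Include 10 µg/mL ciprofloxacin in four 15-minute and three one-hour washes, then maintain 5 µg/mL through every medium change. Assay each harvest specifically for mycoplasma, and interpret the trend only in cultures that pass this test and plating on all three days.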